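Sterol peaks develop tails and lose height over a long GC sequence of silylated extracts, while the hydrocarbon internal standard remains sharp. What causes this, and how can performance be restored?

The likeliest cause is active sites building up in the inlet. Nonvolatile residue collects on the liner and wool, where it adsorbs or breaks down sterol TMS ethers, while an inert hydrocarbon passes untouched. Fit a fresh deactivated liner and septum, and replace the inlet seal if it is dirty.

Next is contamination at the front of the column. If a new liner doesn't help, trim 20 to 50 cm and update your retention windows. Replace the column if repeated trimming fails.

The derivatives may also be hydrolysing while they wait, leaving free sterols that tail. Dry the extracts thoroughly, resilylate with fresh BSTFA containing 1% TMCS at 60 °C for 30 to 60 minutes, and cap tightly.

To distinguish these, inject a freshly silylated standard before changing anything. If it tails, the instrument needs attention, whereas a sharp peak points to the waiting samples. With MS, free cholesterol at m/z 386 alongside its TMS ether at 458 supports loss of derivatisation.

For future sequences, derivatise in daily batches, clean up fatty extracts by saponification or silica SPE, and consider a guard column. Run a check standard every ten injections, and add a sterol internal standard such as epicoprostanol, which tracks losses that the hydrocarbon misses. Rerun the affected samples, because their ratios will underestimate the sterols.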